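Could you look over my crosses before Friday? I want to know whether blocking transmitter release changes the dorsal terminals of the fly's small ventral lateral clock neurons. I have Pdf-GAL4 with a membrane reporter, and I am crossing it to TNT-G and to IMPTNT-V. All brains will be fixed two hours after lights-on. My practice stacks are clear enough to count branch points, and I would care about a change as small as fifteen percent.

Branch counts from IMPTNT-V flies are not necessarily normal counts. That construct can shift branching slightly, possibly through residual activity, and so conceal a subtle effect. The evidence comes from one cell type, so check yours by adding a reporter-only cross with the same driver and background. Estimate TNT-G minus reporter-only, IMPTNT-V minus reporter-only, and TNT-G minus IMPTNT-V, each with a confidence interval. These give the whole change, the control's own shift, and what active toxin adds. Trust IMPTNT-V as neutral only if the second interval rules out shifts that matter to you.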